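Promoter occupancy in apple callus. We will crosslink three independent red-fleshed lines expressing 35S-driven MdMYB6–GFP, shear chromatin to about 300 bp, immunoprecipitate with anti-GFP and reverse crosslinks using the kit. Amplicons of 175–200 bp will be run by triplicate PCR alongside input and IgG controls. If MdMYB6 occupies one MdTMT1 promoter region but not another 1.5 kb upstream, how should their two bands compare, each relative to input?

I first ask whether the two regions will end up on separate fragments. With chromatin around 300 bp, very few pieces should span 1.5 kb, so the upstream region should rarely accompany the bound site. That would change only with a substantial tail of poorly sheared DNA, which a gel of the reversed input would show. Shearing will also break many templates within the 175–200 bp amplicons, but that affects both regions similarly, and the input too.

Next I consider what the red callus brings along. Its anthocyanins, other phenolics and polysaccharides can bind protein, react during formaldehyde fixation and inhibit PCR if carried through. They could lower yield, or inhibit the input more than the washed immunoprecipitate. To erase the contrast, though, they would have to destroy recovery altogether or act very differently on two nearby sequences. Nuclear isolation and DNA cleanup should remove most of them, and a shared effect would leave the ranking intact.

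The 35S-driven fusion, held in place by formaldehyde, could also give some incidental DNA recovery that IgG does not model. However, the upstream region comes from the same immunoprecipitation and experiences the same tag, antibody and beads. Background would need to approach the specific recovery to hide the difference, which is unlikely for a well-occupied site. Overexpression limits what I could claim about native MdMYB6, but it does not undermine this comparison.

I expect the occupied region to give a clearly stronger anti-GFP band relative to its own input, well above IgG, in each of the three lines. The upstream region should be faint or absent and close to IgG, while both regions amplify from input. I would stop the PCR before plateau so that background cannot catch up, and treat the band difference as semiquantitative, using qPCR if a fold enrichment is needed.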